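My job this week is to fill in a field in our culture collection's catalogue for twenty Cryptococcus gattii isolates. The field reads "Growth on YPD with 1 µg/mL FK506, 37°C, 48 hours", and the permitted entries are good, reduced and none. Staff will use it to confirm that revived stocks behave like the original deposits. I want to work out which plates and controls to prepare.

FK506 plates can mislead when someone treats good growth as evidence that calcineurin is dispensable. A tolerant C. gattii strain can be only modestly affected by the drug and still be clearly impaired on agar at 37°C when the catalytic subunit is deleted. For a claim about dependence, I would want deletion mutants beside their parent on agar and in liquid.

This field makes no such claim. It asks whether an isolate grows on a stated dose under stated conditions, and staff will repeat that same test on revived stocks. The drug plate measures exactly that, and no result from a mutant could change the entry.

I need YPD with 1 µg/mL FK506 and matching vehicle plates, so that I can tell a drug effect from a poor inoculum. A known sensitive strain on each plate will show that the drug is active. I'll spot fivefold dilutions from equal starting densities, incubate them at 37°C for 48 hours, and enter good, reduced or none straight from the plates.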